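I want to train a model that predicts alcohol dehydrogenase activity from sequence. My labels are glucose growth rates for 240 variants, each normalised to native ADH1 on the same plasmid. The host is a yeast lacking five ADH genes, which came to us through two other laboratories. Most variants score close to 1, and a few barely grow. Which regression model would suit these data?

Labels like these arise when growth stops responding to enzyme activity. Your variants may be similar, or an inherited host defect may cap them all, which normalising to ADH1 would conceal. No regression can recover differences that were never recorded.

First grow the ADH1 rescue alongside the wild-type ancestor in your assay medium. Fit exponential slopes of ln(OD) against time and calculate rescue divided by wild type. If rescue falls far short, remake the required deletions with Cas9 in a healthy parent, confirm better recovery and remeasure all 240 variants before training.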